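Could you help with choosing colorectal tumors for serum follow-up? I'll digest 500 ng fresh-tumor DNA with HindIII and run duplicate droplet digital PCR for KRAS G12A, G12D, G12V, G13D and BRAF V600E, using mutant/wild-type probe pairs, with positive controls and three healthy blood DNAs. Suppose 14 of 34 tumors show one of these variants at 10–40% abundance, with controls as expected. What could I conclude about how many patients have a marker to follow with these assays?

Your 500 ng contains roughly 150,000 haploid genomes. In one well of about 20,000 droplets, that would approach saturation, but divided among five duplicate assays it gives about 15,000 copies per well, or 0.75 per droplet. A variant at 10–40% then supplies roughly 1,500–6,000 copies, far above the few false-positive droplets expected in healthy DNA. Loading is comfortable provided you split the digest.

Other substitutions at KRAS codons 12 or 13, such as G12C or G12S, could bind neither probe well, leaving a tumor looking wild type because its normal alleles still amplify. That could plausibly affect a few of your 20 negatives. However, those variants could not be followed with these assays anyway, so missing them does not change your count. It only means that you should call those tumors negative for the panel rather than KRAS wild type.

You can conclude that 14 of 34 patients, about 41%, have a tumor marker to follow with these assays, a plausible proportion for colorectal cancer. The other 20 would need broader testing to find one. Whether each marker is detectable in serum depends on tumor shedding and background DNA, which a pretreatment sample will show.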